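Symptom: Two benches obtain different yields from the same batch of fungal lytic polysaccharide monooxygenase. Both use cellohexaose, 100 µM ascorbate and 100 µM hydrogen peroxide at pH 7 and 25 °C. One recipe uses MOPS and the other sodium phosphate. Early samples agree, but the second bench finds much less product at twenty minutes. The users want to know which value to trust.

Likely cause: Both values may be right. Phosphate accelerates inactivation of susceptible LPMOs during peroxide-driven turnover. It can also slow copper reduction by about an order of magnitude. Matching early samples do not exclude this, because a reduced enzyme typically cleaves some twenty times before needing another electron.

Checks: Run the recipes side by side and sample through to the plateau, using about 50 nM enzyme if it is fast. Confirm that peroxide remains in the stalled tube, then add more enzyme. If consumption resumes, the original enzyme had lost activity.

Examine reduction separately. In each buffer, follow it by anaerobic stopped-flow fluorescence and plot the observed rate constant against ascorbate concentration. The slope is k_red. Reduction is unlikely to limit output when k_red × [ascorbate] far exceeds v/n, where v is turnover per enzyme and n is cleavages per reduction. Without that instrument, look for initial rates diverging as ascorbate or substrate is lowered.

Remedy: Adopt MOPS as the shared reference, and quote initial rate and total turnover with their buffer. Do not rescale old results by a fixed factor. Sensitivity is documented only sparsely, so recheck each new enzyme.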